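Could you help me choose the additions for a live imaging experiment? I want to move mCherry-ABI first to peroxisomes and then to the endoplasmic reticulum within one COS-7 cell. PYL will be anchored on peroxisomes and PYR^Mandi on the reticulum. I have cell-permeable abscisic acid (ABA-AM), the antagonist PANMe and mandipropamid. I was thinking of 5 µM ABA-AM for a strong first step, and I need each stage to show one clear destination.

Start with 200 nM ABA-AM, and test each receptor against the other's ligand before filming. At 5 µM, ABA-AM weakly activates PYR^Mandi in COS-7 cells, so your first stage could label both organelles.

Express each anchored receptor alone with mCherry-ABI. Compare vehicle, ABA-AM and mandipropamid at the doses and exposure times you will use. Mandipropamid does not detectably activate PYL in these cells, but checking that direction costs only a few wells. If the wrong ligand matches vehicle, confirm this with both receptors present. If it recruits ABI, first try a lower dose and make sure the intended organelle still fills adequately. Expression level may shift the usable dose, so treat 200 nM as a starting point.

For the movie, apply 200 nM ABA-AM for 10 minutes, 20 µM PANMe for 25 minutes, and then 200 nM mandipropamid for 10 minutes. This gives selective shuttling, although weak cross-activation remains. Do not count on reversing the last step. Use this sequence if your controls show a leak small enough to leave each destination clear.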